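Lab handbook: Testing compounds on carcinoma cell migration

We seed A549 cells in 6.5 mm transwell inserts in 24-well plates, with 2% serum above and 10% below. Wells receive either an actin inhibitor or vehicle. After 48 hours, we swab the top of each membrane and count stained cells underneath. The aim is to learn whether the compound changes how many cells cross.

1. Keep the lower wells. Cells can cross and then fall off, especially in long runs with serum on top. A compound that loosens attachment can therefore look inactive on the membrane.
2. Match serum between groups, and harvest separate wells at 24, 48 and 72 hours, because losses can accumulate. Lift inserts gently and count undersides.
3. Pellet the lower medium and count viable floating cells, which aspiration would remove.
4. Fix the floor with 70% ethanol, wash gently twice with PBS, and count eight random fields at 100×. Image everything if cells are sparse or clustered.
5. Multiply each mean field count by surface area divided by field area. Use 1.9 cm² for the floor and 0.33 cm² for the membrane, since raw counts underweight the floor about sixfold.
6. Report underside cells (U), floor plus floating cells (D), and U + D, which estimates crossing. Unchanged U can conceal rising D.
7. Check viability and repeat with a nonlethal, division-blocking dose of mitomycin C, because death and growth also alter totals.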